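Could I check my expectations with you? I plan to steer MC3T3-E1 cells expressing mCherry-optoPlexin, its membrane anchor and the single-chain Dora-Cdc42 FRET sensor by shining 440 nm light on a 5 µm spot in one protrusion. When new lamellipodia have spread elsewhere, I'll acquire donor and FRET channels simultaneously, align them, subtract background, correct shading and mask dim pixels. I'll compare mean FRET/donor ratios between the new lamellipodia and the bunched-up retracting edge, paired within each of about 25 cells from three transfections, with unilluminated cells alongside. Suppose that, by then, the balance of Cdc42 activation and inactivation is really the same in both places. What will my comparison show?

If I imagine ending up with a convincing but false difference, I first suspect geometry. A lamellipodium is thin and a retracting edge is bunched up, and unilluminated cells may not reproduce that contrast. But this sensor carries donor and acceptor on one chain, so doubling the material in a pixel doubles both signals and leaves the ratio alone. Donor bleed-through and direct acceptor excitation scale in the same way. Simultaneous acquisition and alignment also deal with the false ratios that moving edges can generate.

What could survive that cancellation is an additive error, since leftover background matters more where the signal is weak. As a rough illustration, a residual of 2 counts in one channel shifts the ratio by 10% at a signal of 20, but by only 1% at 200. Pairing wouldn't remove this, because the lamellipodium would be the dimmer region in nearly every cell. However, a sizeable false gradient needs poorly subtracted background and retained pixels close to that background, which your subtraction and masking directly address. I'd expect a small residual at most, and could confirm that by seeing whether a stricter mask changes the result.

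I also wonder about the donor excitation, which is blue enough to activate optoPlexin throughout the cell. With repeated imaging, that could undermine the steering. Here, though, you acquire after the new lamellipodia have formed, and a brief exposure leaves little time for recruitment and downstream signalling to change Cdc42.

So I expect your comparison to show essentially equal FRET/donor ratios in the new lamellipodia and the retracting edge, with paired differences scattered around zero. The retracting edge will probably be brighter in both raw channels and the lamellipodial pixels noisier, but thickness alone should not produce an appreciable Cdc42 gradient. The plan is sound for this comparison.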